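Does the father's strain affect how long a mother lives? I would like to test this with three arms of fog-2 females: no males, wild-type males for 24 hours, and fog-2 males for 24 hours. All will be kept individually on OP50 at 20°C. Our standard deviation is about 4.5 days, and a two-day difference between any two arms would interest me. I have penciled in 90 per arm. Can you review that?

Raise it to about 200 per arm. Each pairwise comparison needs 16 × (4.5/2)² = 81 age-related deaths per arm for 80% power at two-sided 5% significance, before any multiplicity correction. Divide that by 0.40–0.45, the share you should expect to die of old age, to get 180–203. Then enlarge each mated arm to cover its own mating failures.

Limiting contact to a day will not protect the mothers. They can still be reproducing when egg laying declines, so expect internal hatching to kill about half. Your controls need just as many spares. Although they rarely desiccate, over half may suffer vulval rupture, which mating largely prevents.

Results elsewhere are mixed, and males that transfer less sperm may cause less hatching. Pilot all three arms through the final death, with a written definition of rupture, and adjust accordingly.

Record when and why each animal leaves, and break those counts down by arm. State that retained lifespans apply only to animals spared both fates, and rerun the comparisons scoring ruptures and hatchings as deaths.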